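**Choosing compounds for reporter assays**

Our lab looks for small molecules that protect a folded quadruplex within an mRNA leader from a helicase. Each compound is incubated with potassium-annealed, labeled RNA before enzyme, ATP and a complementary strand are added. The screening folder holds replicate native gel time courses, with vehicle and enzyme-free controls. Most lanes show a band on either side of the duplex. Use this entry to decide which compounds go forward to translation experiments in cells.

Rank compounds by how well they prevent loss of the intramolecular band. Duplex can come entirely from a coexisting intermolecular quadruplex, so ranking by reduced product may select compounds that protect the wrong structure.

1. **Identify the bands.** Use folded RNA alone, a duplex marker and a lithium-annealed sample, because position alone is not proof. The usual order from the bottom is intramolecular (M), duplex (D) and intermolecular (H). H should diminish in lithium.
2. **Count the whole lane.** Divide each band by M + D + H, plus any other RNA signal, to obtain m, d and h. Include controls and time zero. An incomplete denominator exaggerates product.
3. **Plot every fraction over time.** Compare the size and pace of the rise in d with the separate falls in m and h. This reveals which fold supplies the duplex.
4. **Calculate U(t) = 1 − m(t)/m(0).** This isolates the target fold. Repeat for h to expose effects on the other form.
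5. **Examine the vehicle reactions before ranking anything.** Across replicates, m must fall further with helicase than without. If it stays flat, there is no detectable intramolecular unfolding to inhibit, and the screen cannot rank protection of the target. Check the enzyme on a two-tetrad quadruplex. Evidence on which helicases spare stable folds is sparse, so repeat this step for each new pairing.
6. **Fit declining fractions to c + A·exp(−kt).** Record each apparent k with its starting abundance, because a compound may change the initial mixture.
7. **Advance compounds that reproducibly reduce enzyme-dependent loss of m relative to vehicle.** Those that only preserve h have not shown protection of the target.

When passing on the shortlist, note that the gels miss unfolding that reverses before capture and show only net change if the folds interconvert.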